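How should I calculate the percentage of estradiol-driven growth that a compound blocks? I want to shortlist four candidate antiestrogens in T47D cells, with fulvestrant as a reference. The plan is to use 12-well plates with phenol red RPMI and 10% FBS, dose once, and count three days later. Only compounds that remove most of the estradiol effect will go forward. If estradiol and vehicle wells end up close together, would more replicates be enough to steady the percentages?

Best answer: Completely replace the medium and all treatments every day, including in the vehicle wells. Your percentage divides by the estradiol effect, and T47D cells release something into unchanged medium that raises baseline growth and shrinks that effect. More replicates will not widen the gap, and neither will more estradiol.

Seed about 10,000 cells/mL. The next day, change to fresh medium containing vehicle, 1.1 nM estradiol, or estradiol plus a compound, with the solvent matched throughout. Repeat on each of the next two days and count three days after the first treatment. Then calculate:

Percent blocked = 100 × (E − C) / (E − V)

Here E, C and V are the mean counts for estradiol, estradiol plus compound, and vehicle. A value above 100 means that growth fell below the vehicle level.

Expect daily replacement to slow control growth and weaken inhibition by fulvestrant, so a benchmark from a single-dose assay will not carry over. Put fulvestrant on the same daily schedule as your four candidates, and draw up the shortlist from that run.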